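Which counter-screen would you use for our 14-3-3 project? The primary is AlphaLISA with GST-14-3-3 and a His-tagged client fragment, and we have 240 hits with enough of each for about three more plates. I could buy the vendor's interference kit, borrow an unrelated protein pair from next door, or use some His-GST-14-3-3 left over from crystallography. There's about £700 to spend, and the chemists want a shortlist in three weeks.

I'd buy or borrow a little plain His-tagged GST. It carries both tags, so it should bridge your existing beads without either partner, and anything that lowers its signal is probably quenching singlet oxygen, absorbing light or disrupting tag capture. That includes metal chelators, a common nuisance with nickel beads. Your leftover His-GST-14-3-3 still contains the target, so real binders might lower its signal too, possibly by changing how the molecules associate. How often that happens is unclear, so don't reject hits on it alone.

Titrate the His-GST from about 0.1 to 100 nM without compounds, and choose a concentration below the hook that gives counts similar to your primary. Keep the buffer, beads, DMSO and timings identical.

Assuming 384-well plates, I'd spend your compound like this:

- Use the first plate to retest all 240 in the primary assay at the screening concentration.
- Run the second on the same day with His-GST, ideally from the same compound dilution. As a starting cut, keep hits with over 50% inhibition in the primary and under 20% here.
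- Save the third for short dilution series of the best 20 or so in both assays. Threefold steps down from the screening concentration use about one and a half wells' worth per series, so start lower if stock is tight.

Put DMSO controls and an untagged competitor, such as R18 or your client phosphopeptide, on every plate. The competitor should abolish the primary signal and leave the counter-screen alone. Plot one assay against the other before applying cutoffs, so you can rescue strong inhibitors with mild interference.

If you also run the leftover protein, check on a gel that the tags weren't cleaved for crystallography, and match its concentration to the His-GST. Keep hits that lower it but spare His-GST, and test their binding to GST-free 14-3-3 by MST or SPR.

The vendor's kit is less useful, since the standard version relies on streptavidin and biotin and misses interference with your tags. The neighbours' pair is the best fallback if it also uses GST and His, and it can reveal promiscuous protein inhibitors, but it needs its own optimisation.

This should take two weeks, leaving one spare. Put the rest of the £700 towards fresh solid of the best few, and confirm them by fluorescence polarisation or another bead-free assay.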